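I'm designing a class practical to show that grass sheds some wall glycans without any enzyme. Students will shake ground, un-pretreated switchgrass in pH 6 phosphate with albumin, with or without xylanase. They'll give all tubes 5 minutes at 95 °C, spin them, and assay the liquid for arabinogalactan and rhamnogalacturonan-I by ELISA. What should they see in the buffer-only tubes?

Your students will see only what comes through the heating block. Conventional heating or cold storage often leaves a preparation looking unchanged while its frailest properties fade. Parasite spores kept frozen, for example, can still infect their usual worm host yet fail in a marginal one, probably because storage weakens them. That worm then gets scored as resistant.

In your practical, the heated liquid is the weakened preparation, and the false negative would be that buffer releases hardly anything. Since every tube is heated, nobody would have reason to doubt it.

Expect weaker signals than the grass ought to give. It does shed these glycans unaided, but heating at 95 °C for 5 minutes can remove a large share of what the antibodies detect, probably by precipitating protein-linked material. The evidence is too slight for me to give a percentage.

Have the class ice the tubes for 5 minutes instead, spin at 4,000 × g for 15 minutes in a refrigerated centrifuge, and filter. Snap-freeze aliquots for the ELISA session. Let one group heat spare buffer-only tubes, and restore the heat stop only if those match the unheated ones.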